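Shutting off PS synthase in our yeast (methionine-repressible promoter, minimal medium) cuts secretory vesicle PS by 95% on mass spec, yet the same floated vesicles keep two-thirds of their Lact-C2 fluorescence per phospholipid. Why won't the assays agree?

Most likely the remaining fluorescence is background. Vesicles without PS still give a Lact-C2 signal, and in minimal medium it can be most of the control reading, so yours may have almost no exposed PS. Its size and cause are uncertain: nonspecific binding, probe trapped during lysis, autofluorescence and scatter could all contribute.

To measure it, include a cho1 deletion expressing the same probe in your next prep, in the same medium, giving all cultures 1 mM ethanolamine. The nonbinding Lact-C2 AAA mutant is a useful second control. Using fluorescence per phospholipid, calculate (depleted − cho1Δ) / (control − cho1Δ) for each independent prep. This assumes equal background and a linear response above it. If the depleted vesicles match cho1Δ, report no detectable exposed PS, and your assays agree.

If they read well above it, binding may not be proportional to PS. Mass spec counts molecules in both leaflets, whereas the probe reports how much protein sticks to the surface. If control vesicles have far more binding sites than you have probe, most of the PS can go before the signal falls much. This is especially true of a probe expressed in the cells, since the competing plasma membrane loses its PS too. PI also tends to rise when PS synthesis stops, and other anionic lipids may help the probe hold on. Less likely, the slower-growing repressed cells contain more probe, which an anti-tag blot of the lysates will show.

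To trace the background, take an emission scan against probe-free vesicles, then treat an aliquot with proteinase K (about 0.1 mg/ml for 30 minutes on ice), with and without Triton. Read this by blot, because fluorescent proteins resist digestion. Full-length fusion that survives only without detergent is trapped, so lyse more gently and refloat. Probe-free vesicles reveal only autofluorescence and scatter, so they can't replace cho1Δ.

To find the useful range, float purified probe with liposomes containing 0, 0.5, 1, 2, 5 and 10% PS at your usual ratio of probe to lipid. If binding plateaus early, add purified probe to probe-free vesicles in enough excess that PS becomes limiting. Failing that, use mass spec for amount and TNBS labelling of intact vesicles for sidedness.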